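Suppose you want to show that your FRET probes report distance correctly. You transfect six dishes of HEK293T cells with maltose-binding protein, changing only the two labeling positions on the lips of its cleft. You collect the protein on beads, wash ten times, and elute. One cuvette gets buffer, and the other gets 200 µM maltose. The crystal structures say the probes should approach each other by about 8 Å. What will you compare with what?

You may be comparing closed with closed. This protein can leave mammalian cells gripping what seems to be a host ligand, and ten washes need not dislodge it, however quickly maltose itself lets go. Your "open" distance would then be 8 Å short.

So weaken the pocket with W340A. Its Kd becomes roughly 280 µM, which means you need 10 mM maltose for about 97% occupancy. The evidence for the hidden ligand is slim, so titrate for yourselves, and believe you have an open state only when you see a saturable change of about the expected size.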